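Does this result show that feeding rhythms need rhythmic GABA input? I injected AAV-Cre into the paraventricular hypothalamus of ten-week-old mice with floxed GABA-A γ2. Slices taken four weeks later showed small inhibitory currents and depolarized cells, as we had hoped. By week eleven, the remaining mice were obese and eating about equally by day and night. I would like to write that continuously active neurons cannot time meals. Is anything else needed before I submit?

**Best answer:** Check that those neurons survived. Adult γ2 deletion can look clean at four weeks yet kill cells by weeks eight to twelve, and a lesion here also causes obesity and flattened rhythms. The evidence is largely qualitative, so stain for cleaved caspase-3 and count neurons independently of your reporter at four weeks, eight weeks and your endpoint, alongside Cre-injected wild types. To test rhythmic inhibition, inject Cre into floxed adults that also carry a Cre-activated constitutive γ2 copy. Confirm steady, near-normal protein, equal day and night inhibitory currents, and survival throughout.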